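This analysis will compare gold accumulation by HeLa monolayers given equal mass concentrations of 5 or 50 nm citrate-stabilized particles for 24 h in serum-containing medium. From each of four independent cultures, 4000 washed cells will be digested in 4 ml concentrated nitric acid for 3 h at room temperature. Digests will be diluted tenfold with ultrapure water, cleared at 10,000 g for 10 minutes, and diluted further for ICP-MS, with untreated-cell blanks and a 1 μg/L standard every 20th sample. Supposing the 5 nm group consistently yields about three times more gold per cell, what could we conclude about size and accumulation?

I'll follow a gold particle through this. It picks up serum proteins, enters a cell and sits in an endosome until the nitric acid arrives. Over three hours the cell breaks down around it, but the gold stays essentially metallic. Dissolving it requires a ligand such as chloride as well as an oxidant, and 4000 washed cells supply very little. After the tenfold dilution, my particle is probably still a particle.

That alone might not matter much, because the plasma can atomize small particles that reach it. But first mine spends ten minutes at 10,000 g. Using gold's density and a water-like viscosity, I estimate that a 50 nm particle travels roughly 15 cm, enough to reach the bottom of the tube. Settling speed scales with diameter squared, so a 5 nm particle travels only about 1.5 mm. The large one is discarded with the debris, while the small one can stay in the sample. Acid may aggregate some small particles and send them down too, so I can't calculate a correction, but the recovery difference could easily exceed threefold.

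Would the controls warn me? The blanks contain no particles, and a dissolved standard only checks the instrument. All four cultures would suffer the same loss and could agree very well.

I therefore couldn't conclude that cells accumulate more 5 nm gold. The likeliest explanation is selective loss of the 50 nm particles, and the true ranking could even be reversed. I would digest in aqua regia, dilute in acid containing HCl to keep the gold dissolved, use matched standards and omit the spin. Before comparing uptake, I would spike untreated cells with known masses of each particle size and confirm near-complete recovery through the whole procedure. If any original pellets remain, digesting them in aqua regia should reveal the missing gold.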